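It is easy to assume that flies gathering under a red light favour the neuron activation it triggers. Yet control flies, with no neurons targeted, can gather there too, and nobody knows why. Scoring against zero preference assigns the effect of the whole procedure to the neurons. In general, isolating one component requires a baseline that retains all the others.

**Worked case.**

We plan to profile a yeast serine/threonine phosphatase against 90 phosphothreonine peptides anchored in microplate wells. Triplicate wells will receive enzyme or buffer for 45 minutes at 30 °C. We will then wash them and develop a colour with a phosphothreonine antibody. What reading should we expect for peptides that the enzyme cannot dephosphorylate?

Answering "the same as buffer" assumes that the rest of the treatment does nothing. Catalysis here matches neuron activation, while exposure to the protein preparation matches the rest of the flies' treatment. If protein stays on a peptide and shields it from antibody, a non-substrate will read low and be misclassified.

On phosphotyrosine arrays, an inactive mutant can register more hits than active enzyme, for undetermined reasons. Whether these plates behave similarly needs testing, but pale wells alone cannot establish dephosphorylation. Give parallel wells an equal concentration of catalytic mutant, and probe another set with an antibody against the enzyme. Avoid simply subtracting the control, as one would for flies, since a mutant may hold on to real substrates. Then assay soluble hits and a random non-hit by HPLC. True hits should accumulate product over time, and the non-hit should not.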